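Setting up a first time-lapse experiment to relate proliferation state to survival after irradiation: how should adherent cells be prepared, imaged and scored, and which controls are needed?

Use cells carrying a nuclear marker and a CDK2 or FUCCI reporter. Seed in glass-bottomed plates to reach 20 to 30% confluence at irradiation. Image every 10 to 15 minutes at 10x, with minimal light, 37°C, 5% CO2 and humidity, for 24 hours beforehand and four to five days afterwards. Start with 2, 4 and 8 Gy, and mark the plate so you can recover the same fields.

Classify each cell at irradiation by reporter level and time since mitosis, then score division, arrest or death using a far-red viability dye. Follow daughters too, since death often comes after a division or two. Damage can push cycling cells into quiescence, masking any advantage of resting, so keep reading the reporter and separate already quiescent, newly quiescent and persistently cycling lineages. Compare survival from a fixed time after most have switched, since switching requires surviving that long.

Include sham-irradiated, unimaged, serum-starved and staurosporine-killed controls, across three independent runs. Add a 10 to 14 day colony assay, because arrested cells can survive without ever regrowing.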